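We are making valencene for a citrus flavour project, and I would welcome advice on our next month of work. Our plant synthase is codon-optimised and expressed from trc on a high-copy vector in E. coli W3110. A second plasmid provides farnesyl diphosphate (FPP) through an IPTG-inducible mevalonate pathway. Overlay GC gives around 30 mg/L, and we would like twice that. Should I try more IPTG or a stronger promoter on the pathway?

Move the synthase to a T7 promoter first, and use a DE3 derivative of your host to provide the polymerase. Even your optimised trc construct may make too little enzyme. In that case, strengthening the pathway adds FPP that goes unused and inhibits mevalonate kinase. More IPTG acts on both modules, so it gives you no separate control over their balance.

Give the synthase its own ColE1-type plasmid, and run the pathway from lacUV5 on p15A. Build a matching trc strain in the new host, induce both at a few IPTG levels, and quantify valencene after one, two and three days, correcting for overlay evaporation.

Please do not promise a doubling yet. The change can triple output from a bacterial enzyme, but a plant enzyme might gain only about 20%, and too few have been examined to predict yours. Measure soluble synthase and FPP if possible. Should FPP remain high, look into folding or a faster synthase. Should it be low with no extra valencene, turn to supply or expression burden.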